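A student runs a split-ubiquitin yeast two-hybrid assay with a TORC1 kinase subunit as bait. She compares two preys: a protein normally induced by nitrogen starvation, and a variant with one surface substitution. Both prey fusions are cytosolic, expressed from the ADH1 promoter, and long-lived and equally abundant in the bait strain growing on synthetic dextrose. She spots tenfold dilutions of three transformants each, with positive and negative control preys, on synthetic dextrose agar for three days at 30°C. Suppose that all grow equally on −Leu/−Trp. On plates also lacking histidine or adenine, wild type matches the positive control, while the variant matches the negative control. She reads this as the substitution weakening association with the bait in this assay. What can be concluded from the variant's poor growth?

Growth without histidine or adenine registers reporter expression. The prey must bring its half of ubiquitin close to the half on the bait, so that cellular proteases release a transcription factor. Poor growth could therefore reflect weaker association, too little available prey, unhealthy cells or a failure further along this chain.

A substitution can destabilize a protein, but both fusions are long-lived and equally abundant in the bait strain on synthetic dextrose. Both are also cytosolic, so neither loss of the variant nor removal to another compartment explains the difference.

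The protein's normal induction by nitrogen starvation might suggest that it would be missing on these plates. However, the ADH1 promoter bypasses its native transcriptional control, and its stability rules out rapid destruction in well-fed cells. The wild-type signal also shows that starvation is not needed for a positive result.

A TORC1 bait raises the possibility that a prey alters growth itself. Equal growth across the dilution series on −Leu/−Trp excludes general toxicity large enough to explain the result. A defect peculiar to one biosynthetic pathway would not account for failure under both selections, and agreement among three transformants makes a stray clonal mutation implausible.

The remaining question is whether wild type could grow without associating with the bait. The negative control shows that the bait does not activate the reporters appreciably by itself, while the positive control shows that cleavage and transcription work. The wild-type prey is cytosolic and its ubiquitin fragment supplies no DNA-binding domain, so direct activation of both reporters is not a credible alternative.

Some association could still be present without producing colonies, because growth requires a threshold level of reporter expression. Matching the negative control therefore does not establish that binding is abolished or measure the change in affinity. Nor does the assay distinguish a lost direct contact from an altered conformation or a weakened link through another TORC1 component. Her reading claims none of these things.

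The variant's poor growth supports her conclusion as stated: the substitution weakens association with the bait in this assay. No further control is needed for that claim.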